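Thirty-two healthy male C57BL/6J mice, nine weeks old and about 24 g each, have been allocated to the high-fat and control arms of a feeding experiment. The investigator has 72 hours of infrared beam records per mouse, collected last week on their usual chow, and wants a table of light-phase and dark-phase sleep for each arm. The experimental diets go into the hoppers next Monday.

A beam record is a series of times, t(1), t(2) and so on, at which a mouse moved enough to interrupt a beam. Each gap has length g(i) = t(i+1) − t(i). Exploring and feeding produce mostly short gaps, while sleep produces long ones. A healthy lean mouse that has broken no beam for 40 seconds is usually asleep, so estimated sleep is the sum of all g(i) lasting at least 40 seconds. Expect roughly 90% agreement with EEG.

The estimated difference between arms equals the true difference plus the difference in their scoring errors. That last term matters once one arm is obese, when it can cancel a real sleep excess at cutoffs of 20, 30, 40 or 50 seconds. Recently switched diets also call for EEG/EMG, because sleep can change without activity following.

These records, however, predate the experimental diets. Both arms were lean and eating familiar chow, so the ordinary rule applies. Identify qualifying gaps, divide any that span a lighting transition between the phases, and average each mouse's totals over three days. Tabulate the arm means and standard deviations as estimated baseline sleep.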